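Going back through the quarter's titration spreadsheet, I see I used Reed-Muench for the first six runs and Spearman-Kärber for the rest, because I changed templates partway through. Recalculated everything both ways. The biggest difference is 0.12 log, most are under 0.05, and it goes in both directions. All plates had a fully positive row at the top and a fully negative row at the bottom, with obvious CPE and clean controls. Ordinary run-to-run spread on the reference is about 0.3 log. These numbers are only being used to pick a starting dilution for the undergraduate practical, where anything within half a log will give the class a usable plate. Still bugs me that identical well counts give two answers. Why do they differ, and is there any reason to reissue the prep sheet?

There's no reason to reissue the prep sheet. Your largest difference, 0.12 log, is about 1.3-fold, well inside both the 0.3 log run-to-run spread and the half log the class can tolerate.

The answers differ because the well counts don't give the 50% endpoint directly, and the two methods estimate it differently. Reed-Muench accumulates positive and negative wells across dilutions, then interpolates between the two dilutions whose cumulative percentages straddle 50%. Spearman-Kärber sums the proportions positive across the series to estimate the mean of the underlying response distribution on the log scale.

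When the transition from positive to negative is symmetrical, they agree. When it's a little lopsided, as it often is by chance with a handful of wells per dilution, they weight the stray wells differently, and either can come out higher. Small differences in both directions are just what you'd expect. Your fully positive top rows and fully negative bottom rows also mean the endpoints were properly bracketed, which is what Spearman-Kärber needs.

Keep Spearman-Kärber from here on, since it's already in your template, and add a note to the spreadsheet saying that the first six runs originally used Reed-Muench. If a plate shows the difference nicely, save its counts for the students as an example of why a titer is an estimate.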